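Dear student,

Hi-C is designed to reveal which stretches of chromosome touch, and it begins by cutting fixed DNA with an enzyme. In thick tissue slices that cutting can falter, possibly because the enzyme cannot work its way in, even where a smaller one manages.

Plant biologists have a similar difficulty. A hormone known to be active can fail to restore fertility when sprayed on flowers, perhaps never reaching the anthers within the buds. In both fields, an apparent obstacle to entry means that the control must face the same demands as the test.

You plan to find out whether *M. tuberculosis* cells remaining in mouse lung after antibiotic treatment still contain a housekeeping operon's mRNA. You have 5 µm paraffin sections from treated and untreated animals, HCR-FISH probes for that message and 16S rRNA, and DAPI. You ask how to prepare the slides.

Your probes must enter too, through capsule and mycolic acids. Conventional preparation probably lets in enough to show abundant rRNA while missing much mRNA, and you might credit that silence to the drug. Cutting thinner won't unwrap each bacillus.

I would remove the wrappings outermost first, with RNase inhibitor. Start with amylase and pullulanase, followed by SDS, proteinase K, achromopeptidase and 2.5 minutes in 0.2 M HCl. Allow two hours for the esterases TDM hydrolase and lysin B, then one for lysozyme, before any heat retrieval. Others have had mixed success, so compare this with conventional preparation on your untreated lungs, and require clear mRNA signal there before interpreting the treated ones.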